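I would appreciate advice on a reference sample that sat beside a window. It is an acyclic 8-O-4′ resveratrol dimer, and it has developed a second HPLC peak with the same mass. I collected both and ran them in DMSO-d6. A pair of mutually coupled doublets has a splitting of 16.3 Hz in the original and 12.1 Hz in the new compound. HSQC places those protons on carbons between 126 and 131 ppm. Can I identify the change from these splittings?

Yes, they indicate that the remaining stilbene double bond has changed from E to Z.

The coupling to distrust in these dimers is the one between H-7′ and H-8′. In DMSO-d6 it is practically the same for threo and erythro, probably because the single bond rotates. Those protons sit on oxygenated carbons at roughly 75–85 ppm. Yours sit on carbons at 126–131 ppm, so they belong to the alkene, where there is no such rotation and the standard reading holds.

Begin by assigning the original as E, for which stilbenes typically show about 16 Hz, and the newcomer as Z, for which about 12 Hz is normal. Then check that the new vinyl signals lie upfield of the old ones. If your HPLC has a diode-array detector, the Z compound should also have its absorption maximum at a shorter wavelength.

Daylight readily causes this isomerization. Repurify the reference material, keep it in amber vials in the dark, and check its chromatogram before using it for quantification.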